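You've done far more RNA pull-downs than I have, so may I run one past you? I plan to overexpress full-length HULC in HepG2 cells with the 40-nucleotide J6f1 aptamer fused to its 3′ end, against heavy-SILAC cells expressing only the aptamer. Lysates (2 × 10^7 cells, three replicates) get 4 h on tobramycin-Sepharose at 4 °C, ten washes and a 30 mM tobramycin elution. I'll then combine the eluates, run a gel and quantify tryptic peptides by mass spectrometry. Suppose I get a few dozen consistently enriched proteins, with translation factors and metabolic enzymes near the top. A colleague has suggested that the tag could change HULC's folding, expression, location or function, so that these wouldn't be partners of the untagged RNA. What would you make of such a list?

Let's start with the tag. We are adding 40 nucleotides to the end of an RNA of roughly 500, and the aptamer forms a compact hairpin of its own. It could mask a nearby site, but to invalidate dozens of hits it would have to refold or relocate much of HULC. That is possible but unlikely, and proteins that bind the aptamer itself should largely cancel against our control.

Next, we have the resin. Tobramycin is a polycation that also binds ribosomal and other RNA, which could bring translation factors along. But both lysates meet the same resin, washes and eluent, so that background should sit near a ratio of one. Overexpression would have to raise those proteins' abundance or retention severalfold to mimic strong enrichment, and we can check abundance in the inputs.

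Then we have the labels. HULC is in the light channel, so keratins, residual serum proteins and incomplete heavy labelling all lean towards apparent enrichment. With incorporation above about 95%, the labelling bias is small, and the usual contaminants are easy to recognise. Neither should explain a strong set of intracellular enzymes.

So we can reasonably read the list as candidate HULC-associated proteins, and the tag gives us little reason to discard it. Translation factors and metabolic enzymes are plausible company for a largely cytoplasmic RNA, although some will associate indirectly or be favoured by overexpression. We would go ahead, then test the leading hits by immunoprecipitating them from untransfected HepG2 cells and measuring endogenous HULC.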